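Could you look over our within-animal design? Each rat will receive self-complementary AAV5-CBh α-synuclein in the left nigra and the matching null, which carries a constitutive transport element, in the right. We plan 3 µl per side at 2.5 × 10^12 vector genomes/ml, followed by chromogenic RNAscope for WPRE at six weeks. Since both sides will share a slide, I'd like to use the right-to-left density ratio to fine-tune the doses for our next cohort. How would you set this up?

Sharing a slide controls for staining conditions, but your two sides still contain different constructs. Expect the right to look weaker. This null gives lower WPRE density even at 1.5 times the α-synuclein dose, and nobody has pinned down why, so your ratio cannot tell you how much to add. Nor can you assume extra vector is harmless. Some gliosis occurs at that higher dose, though it may or may not exceed that at the matched dose.

First, titer both stocks by droplet digital PCR, confirm agreement across replicate dilutions, and match the input. The staining gap will remain.

Second, map how far the signal extends on each side and whether it covers the nigra.

Third, because a weak lot could still spread widely, inject a few extra rats and compare each side's vector DNA and WPRE signal before degeneration starts. Matching DNA supports matching delivery, without proving that every genome is active.

If the right side holds less DNA, examine the null lot and your injections. If it holds as much but stains less, leave the doses alone and abandon the ratio.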